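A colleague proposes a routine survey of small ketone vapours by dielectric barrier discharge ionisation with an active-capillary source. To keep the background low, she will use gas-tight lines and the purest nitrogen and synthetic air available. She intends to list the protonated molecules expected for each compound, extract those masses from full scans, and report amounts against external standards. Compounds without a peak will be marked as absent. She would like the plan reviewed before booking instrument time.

Put a bubbler of pure water in the carrier line. Run 850 sccm through it, out of around 1100 sccm overall, and wait a minimum of 8 minutes before acquiring.

The purest gases are also very dry, and in such air ketones of three to seven carbons appear chiefly as fragments, even with collision energy off. Her list could thus miss compounds that are present. The quiet background would be deceptive too, since drying removes the hydrated hydronium ions and leaves the blank with less than a tenth of its ion current. Moist carrier restores mainly intact MH⁺, accompanied by hydrates and, at higher concentrations, dimers.

It is an open question how closely other instruments and settings follow this pattern. She can find out by running 2-hexanone humid, dry and humid again, watching for m/z 101 to give way to 45 and 55 and then recover.

Dry carrier is worth keeping for separating the identities of individual isomers against her own reference spectra. For this survey, she should proceed with humidified carrier, held at one humidity for all standards and samples.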